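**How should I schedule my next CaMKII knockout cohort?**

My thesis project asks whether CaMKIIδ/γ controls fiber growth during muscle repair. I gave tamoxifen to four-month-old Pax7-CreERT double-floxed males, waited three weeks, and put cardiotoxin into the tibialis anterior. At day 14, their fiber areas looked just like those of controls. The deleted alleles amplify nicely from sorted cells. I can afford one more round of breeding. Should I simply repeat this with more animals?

**Best answer:** Change the design so that you measure after a second injury. Your mutants may have had plenty of CaMKII when repair began, because dormant satellite cells can keep it for at least three months after tamoxifen, and mature fibers never lost the genes. Neither more animals nor a few more weeks will reliably fix that. A first injury forces proliferation, which should thin out the old protein and fill the rebuilt fibers with deleted nuclei.

Put mutants and controls, including a Cre-only group, through identical treatment. Dose with tamoxifen six days running, then once a week up to week 8. That regimen was developed for four-week-old animals, so pilot it in your adults. Give the first cardiotoxin injection at week 8 and let the muscle heal until week 16.

Now comes the essential checkpoint. Take a set of mice reserved for this purpose, prepare myoblasts from the healed muscle, and run a CaMKII western beside controls. If signal remains, investigate fibroblast contamination and cells that escaped recombination before proceeding. Record fiber size and Pax7-positive cell numbers at this stage to reveal any existing deficit. Differentiate some myoblasts too, and tally nuclei in each myotube. Deficient cells manage two or three nuclei but rarely form large myotubes.

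With depletion confirmed, inject the same muscle in the other mice, harvest 14 days later, and quantify fiber area across entire sections. Budget six to eight mice per group for this endpoint, as the reduction may be little more than a tenth. It would not prove a stem-cell-specific role, since the fibers are now mutant too.

The support for all this is thin. The expected size applies to gastrocnemius and may differ in your muscle, and persistence is a preliminary finding. You can test my explanation by blotting fresh satellite cells three weeks after tamoxifen.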